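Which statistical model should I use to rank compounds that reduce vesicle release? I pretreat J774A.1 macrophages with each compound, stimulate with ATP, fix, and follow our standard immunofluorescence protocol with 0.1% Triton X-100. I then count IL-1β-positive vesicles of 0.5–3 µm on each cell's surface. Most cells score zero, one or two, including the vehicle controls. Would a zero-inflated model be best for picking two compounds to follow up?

Hold off on ranking, because your staining may have created those zeros. Large vesicles can come off fixed macrophages in as little as 0.01% SDS with 0.004% Triton, while the cells stay put. You used 25 times that much Triton, and no model can tell a stripped cell from one that never secreted.

Repeat with fresh coverslips, fixed in 4% paraformaldehyde for 45 minutes at 37 °C. Permeabilize for 8 minutes at room temperature in PBS containing 0.0015% SDS and 0.0006% Triton, then give one careful PBS wash. Leave detergent out of the block, antibodies and later washes. Support for these amounts is limited, so confirm that internal signal exceeds isotype and no-detergent controls.

Even this can cost you around half the vesicles, so the counts are minimums. For each compound, calculate retention as transmitted-light vesicles per cell after staining divided by the same count just after fixation. A compound that merely loosens attachment could otherwise look like your best inhibitor. If retention is similar across groups, choose your model and rank, reporting the fraction of cells bearing vesicles too.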